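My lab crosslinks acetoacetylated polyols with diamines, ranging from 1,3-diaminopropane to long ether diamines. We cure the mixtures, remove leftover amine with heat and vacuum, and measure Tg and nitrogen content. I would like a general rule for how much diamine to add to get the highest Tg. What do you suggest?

Curves of Tg against feed can either plateau or peak, depending on the diamine's spacer. Long diamines plateau because stripping converts their dangling ends into crosslinks. Excess 1,3-diaminopropane probably curls onto its own enamine, forming a six-membered aminal that outlasts stripping and bridges nothing, so Tg falls even with apparently stoichiometric nitrogen. For that diamine, begin at 1.0–1.2 amine groups per acetoacetate. This window is approximate, so test closely spaced feeds from 1 to 2.5 beside a long diamine, and confirm crosslinking by swelling or rubbery modulus.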